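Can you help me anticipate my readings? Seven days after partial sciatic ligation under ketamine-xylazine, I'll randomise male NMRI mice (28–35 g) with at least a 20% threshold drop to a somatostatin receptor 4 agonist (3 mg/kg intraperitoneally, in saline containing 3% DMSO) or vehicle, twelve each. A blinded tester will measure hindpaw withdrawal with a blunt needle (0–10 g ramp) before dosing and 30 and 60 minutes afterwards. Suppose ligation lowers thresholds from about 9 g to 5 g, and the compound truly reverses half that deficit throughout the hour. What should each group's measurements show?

I'll start with whether the method suits these animals. Partial sciatic ligation and ramped paw testing were established largely in rats. They rely on a paw that remains partly innervated, an animal able to withdraw it, and thresholds within the instrument's range. Adult NMRI mice meet those conditions, and the ketamine-xylazine will have long cleared by day seven. A 9 g baseline is near the 10 g limit, so some healthy readings may be clipped, slightly inflating percentage reversal. The main comparison, however, lies between 5 and 7 g, comfortably within range.

Next I wonder whether DMSO or injection stress could shift thresholds. Assuming 10 ml/kg, 3% DMSO delivers roughly 0.3 g/kg, which I wouldn't expect to give appreciable analgesia. The effect of a brief injection should be small and mostly gone by 30 minutes. Both groups receive the same solvent and handling, so a shared shift would not mimic a drug effect, and it would need to be roughly 3 g before the ceiling substantially masked one. That seems implausible here.

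Selecting mice for a 20% drop could also produce a slight rebound through regression to the mean. But the cutoff is about 7.2 g, well above the typical 5 g, so few mice should qualify through noise alone, and randomising afterwards spreads any rebound across both groups.

I therefore expect both groups to average about 5 g before dosing. Vehicle mice should stay near 5 g at 30 and 60 minutes, while treated mice should read about 7 g at both times, recovering half of the 4 g deficit. Individual readings will scatter, but the roughly 2 g difference between groups should fairly reflect the compound's effect.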